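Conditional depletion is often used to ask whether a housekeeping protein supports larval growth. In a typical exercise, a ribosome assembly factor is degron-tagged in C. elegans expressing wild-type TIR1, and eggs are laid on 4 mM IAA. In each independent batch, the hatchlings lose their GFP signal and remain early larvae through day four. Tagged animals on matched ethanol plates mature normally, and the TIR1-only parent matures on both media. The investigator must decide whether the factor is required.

The choice of auxin threatens such a decision when depletion produces little or no defect. IAA and K-NAA can yield different phenotypes despite similar GFP loss, so a negative must be checked on each at 4 mM with matched controls.

Here, however, the larvae arrest reproducibly, and the controls exclude the solvent, the tag alone and auxin toxicity. One auxin is sufficient for a positive, and no outcome on K-NAA would overturn it. Record the stage and percentage of arrest, and conclude that larval development requires the factor.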